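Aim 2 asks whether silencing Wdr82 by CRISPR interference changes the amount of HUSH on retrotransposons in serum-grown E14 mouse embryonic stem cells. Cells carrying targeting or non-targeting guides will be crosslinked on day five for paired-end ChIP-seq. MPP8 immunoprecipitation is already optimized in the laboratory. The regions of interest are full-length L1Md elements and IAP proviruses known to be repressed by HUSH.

Occupancy will be judged from endogenously tagged TASOR, sequenced in parallel with MPP8 under both guide conditions. MPP8 alone is insufficient because TRIM28-bound IAP proviruses can accumulate it outside HUSH, masking or reversing an apparent loss of the complex. Their status as known targets gives no protection. We will map TRIM28, divide each repeat family into bound and unbound copies, and tabulate normalized log2(targeting/non-targeting) for both proteins. Wherever TASOR declines, we will conclude that HUSH is reduced, and we will attribute any concurrent MPP8 gain to binding independent of it.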